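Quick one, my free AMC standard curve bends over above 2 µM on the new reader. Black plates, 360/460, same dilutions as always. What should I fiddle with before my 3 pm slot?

Turn the gain down first. With the same plates and dilutions on a new reader, the likeliest cause is detector saturation, and 2 µM AMC is normally far too dilute for a meaningful inner filter effect. Put your highest standard in a well, adjust the gain so it reads about 70 to 80% of the instrument's maximum, and reread the curve. If the reader only offers presets, choose the lowest sensitivity.

That reread is also your quickest diagnostic. If the bend moves to a higher concentration or disappears, you have your answer. The raw counts may already give it away if the top standards bunch near the detector's ceiling, although some readers lose linearity well before they flag an overflow.

If it still bends at minimum gain, cut the light by narrowing the bandwidths, lowering the lamp energy or adding an attenuator, depending on what the instrument allows. Moving excitation to 380 nm also reduces the signal and is a standard setting for AMC assays. While you are in the menu, check that it is reading from the top, with the right plate definition and focal height.

If the bend stays at 2 µM however much you reduce the signal, suspect the standards. Read the same plate on the old reader if it is still around, or make a fresh twofold series from fully thawed, vortexed DMSO stock, keeping buffer, DMSO and volume the same in every well.

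Should 3 pm arrive first, run anyway using only the linear part of the curve, with five or six standards between zero and 2 µM. Load less sample or fit only the early readings that fall within that range.

Once it behaves, save the gain as a fixed value and use it for both standards and samples, since automatic gain can change the scale between plates. Leave some headroom for kinetic runs, because the signal will keep climbing after the first read.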